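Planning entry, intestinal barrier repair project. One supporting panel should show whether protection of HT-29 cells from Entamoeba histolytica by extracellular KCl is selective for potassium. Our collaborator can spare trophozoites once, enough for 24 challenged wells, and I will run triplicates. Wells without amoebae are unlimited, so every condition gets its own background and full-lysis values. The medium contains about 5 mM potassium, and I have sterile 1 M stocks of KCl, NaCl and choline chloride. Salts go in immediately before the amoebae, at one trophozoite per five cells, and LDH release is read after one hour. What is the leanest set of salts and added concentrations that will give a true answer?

Twenty-four wells in triplicate allow eight conditions, and one must be amoebae without added salt. The smallest conceivable panel adds KCl and NaCl at one matched concentration, but it only works if that concentration happens to be informative. Adding 50 mM salt adds nearly 100 mOsm, which could itself impair amoebic movement or killing. Both salts might then protect, concealing a potassium effect present at a lower dose. Too little salt could leave both inactive, and you cannot get more trophozoites to try again.

That makes concentration range worth paying for. Additions of 10, 25 and 50 mM KCl give about 15, 30 and 55 mM potassium, running from a threefold rise with little osmotic change to an elevenfold rise with a substantial one. Each needs its own matched control. The largest addition dilutes the medium by only 5%, equally for both salts.

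Does choline earn its wells? NaCl already matches chloride, ionic strength and osmolarity, while changing the abundant sodium proportionally little. Choline would help explain protection shared by sodium and potassium, but that goes beyond your question, and a full third series would cost you a dose. Salt effects on spontaneous LDH release or the assay itself are covered by your condition-specific background and full-lysis wells.

Run no added salt, plus KCl and NaCl each at 10, 25 and 50 mM added, using 21 challenged wells. Omit choline. Call protection potassium-selective over sodium where KCl clearly outperforms matched NaCl, even if both protect at 50 mM. Osmotic masking is only a risk, but I am fairly confident this range would reveal substantial selectivity despite it.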